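Dear student,

At 5 µM, a DNA strand used as the inactive control for an immune receptor blocker can itself inhibit interferon release. Measured against it, the real blocker looks unimpressive. At a lower dose the strand can stimulate instead, so its contribution isn't even constant.

Similarly, simply refeeding Chlamydia-infected cells lowers their excess histone methylation, perhaps by restoring enzyme cofactors. A drug delivered in fresh medium then has less left to reduce. Both controls have already travelled part of the way that the treatment should go.

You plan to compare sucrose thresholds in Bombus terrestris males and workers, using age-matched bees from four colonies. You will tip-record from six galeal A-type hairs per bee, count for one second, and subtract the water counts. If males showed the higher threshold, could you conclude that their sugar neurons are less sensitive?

Your measure is also a distance from a control, and it shrinks whenever the control does more. Water is your refeeding, and like the DNA strand's effect, its contribution isn't fixed. Males might merely fire more to water, and you would misread that as poor sugar detection.

I don't know that they do. In workers, however, hairs 4–6 respond more to water than hairs 1–3, with spikes that can't be separated from the main sugar neuron's. Solutes suppress this response, so neither subtraction nor an additive position term removes it properly.

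Take hairs 1–3 from every worker. In males, first map water responses at all six positions, and run a lactose series in both sexes to compare the remaining background. If the same three hairs are similarly quiet, commit to them in every bee before you look at sucrose.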